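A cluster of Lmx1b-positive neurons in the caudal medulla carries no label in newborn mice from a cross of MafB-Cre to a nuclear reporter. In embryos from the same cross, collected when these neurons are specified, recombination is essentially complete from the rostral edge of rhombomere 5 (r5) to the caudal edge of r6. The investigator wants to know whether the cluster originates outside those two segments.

Neurons inherit reporter activation from their progenitors, so the territory that a negative result excludes equals the territory that recombined. With TgHoxa3-Cre, that would be r5 plus rostral r6. Caudal r6 would remain a possible source, because that transgene misses it.

Here the driver is MafB-Cre, and the embryos show recombination throughout both segments. Subtracting the recombined territory from r5/r6 therefore leaves nothing untested. Any cluster born there would be labeled, and this one is not. The usual reading follows: report that the data support an origin outside r5/r6.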